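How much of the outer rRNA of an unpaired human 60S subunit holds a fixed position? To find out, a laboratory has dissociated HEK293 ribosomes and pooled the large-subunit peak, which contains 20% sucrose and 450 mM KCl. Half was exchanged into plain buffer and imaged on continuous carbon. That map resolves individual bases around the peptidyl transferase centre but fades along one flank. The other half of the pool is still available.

A cryo-EM map is an average, so rRNA disordered by handling disappears just as naturally mobile rRNA does. Roughly, a region's density is proportional to the fraction of particles in which it is undamaged, multiplied by the fraction of those in which it holds one position. Reading weak density as flexibility assumes that the first fraction is one. A sharp core cannot establish that, because particles with damaged edges still align well.

To separate the factors, change the handling. Removing sucrose for contrast can aggregate free subunits and disorder their periphery, even on carbon. Fading along one flank also suggests contact with a surface. That could be the concentrator membrane or the air–water interface, so sucrose should be present for both encounters, at about 12% and 1.2% respectively. The procedure follows.

1. Set the first level with a single sixfold dilution. Mass balance requires pool + 5 × diluent = 6 × target. For 12% sucrose, the diluent needs (72 − 20)/5 = 10.4%. For 95 mM KCl, it needs (570 − 450)/5 = 24 mM. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
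2. Ultrafilter to roughly 2 µM, and snap-freeze if needed. Gel filtration or washing into plain buffer would undo the first step.
3. Reach the second level just before plunging by diluting tenfold in 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. Subunits are now at 200 nM. With another dilution factor, set sucrose independently.
4. Leave 4 µL on glow-discharged thin carbon for 40 seconds at 4 °C, then blot and plunge.
5. Because visibility also depends on noise and filtering, reconstruct both halves of the pool from equal particle numbers and view them at about 6 Å.

Restored density implicates handling. Some weakness should persist in the L1 stalk and expansion segments, which are truly mobile. The mechanism and best concentration remain uncertain, so bracket 1.2% while watching aggregation and contrast. Where possible, check ice thickness, particle depth and hole-edge clustering by tomography.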